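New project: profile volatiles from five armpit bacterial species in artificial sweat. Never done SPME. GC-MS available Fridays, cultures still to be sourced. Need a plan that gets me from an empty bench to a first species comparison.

I'd grow each species directly in headspace vials, sample with a 50/30 µm DVB/CAR/PDMS fibre, and allow about eight weeks.

- In weeks 1 to 3, order strains from DSMZ or ATCC and confirm their biosafety levels. A good panel is Staphylococcus hominis, S. epidermidis, Corynebacterium striatum, C. jeikeium and Cutibacterium avidum, the last precultured anaerobically. Even a type strain can have lost a pathway typical of its species, so prefer known producers of the volatiles you care about, and check the relevant genes for premature stops or frameshifts where genomes are available. Buy three fibres, a holder, an SPME inlet liner, 20 mL vials with PTFE-faced septa, an alkane mix and standards, including isovaleric acid and acetoin.
- Use those Fridays to practise on standards. Condition the fibre as directed, equilibrate vials for 15 minutes at 40 °C, extract for 30 minutes, and desorb splitless for 5 minutes at 250 °C. A wax column suits the acids. Try 40 °C for 3 minutes, then 8 °C/min to 240 °C, scanning m/z 35 to 350.
- In weeks 4 and 5, make glycerol stocks and test growth, your likeliest obstacle. Use sweat at pH 6 containing salts, lactate, urea, amino acids, glycerol and vitamins, plus 0.1% Tween 80 for lipid-dependent corynebacteria. If growth is poor, add 0.1% yeast extract throughout.
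- In week 6, pilot 5 mL cultures of washed cells, starting at OD600 0.1, for 24 and 48 hours at 35 °C, and confirm that each strain makes its expected products. If C. avidum needs nitrogen-flushed vials, give it matching blanks.
- In weeks 7 and 8, run four independent cultures per species, adding Fridays as needed, since manual sampling manages about ten vials daily. Include every species each day in random order, with medium and fibre blanks and an internal standard such as 2-octanol. Record final pH and viable counts.

Deconvolute in MS-DIAL, identify by spectra and retention indices, normalise to the internal standard, and compare by PCA. Confirm key differences in more strains before calling them species traits. If acids are weak, add 1.5 g NaCl and acidify to pH 2 before extraction.

Standard artificial sweat lacks the conjugated precursors of the characteristic armpit thiols and acids, so order those early if body odour is your real question.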